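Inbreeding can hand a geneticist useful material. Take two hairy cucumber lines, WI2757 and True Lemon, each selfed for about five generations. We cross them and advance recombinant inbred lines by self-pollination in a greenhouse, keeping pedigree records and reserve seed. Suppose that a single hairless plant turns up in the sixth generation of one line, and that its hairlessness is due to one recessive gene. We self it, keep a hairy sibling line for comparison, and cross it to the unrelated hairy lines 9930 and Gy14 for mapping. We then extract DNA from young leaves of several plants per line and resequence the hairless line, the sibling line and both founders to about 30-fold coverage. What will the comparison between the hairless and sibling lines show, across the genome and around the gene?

Let's start with what sequencing responds to, which is every DNA difference, whether or not it affects hairs. Our two lines share a fifth-generation parent that was heterozygous at roughly 6% of the sites distinguishing the founders. Those segments can sort differently in siblings, so we expect a few percent of the genome to differ in blocks. If the hairless gene weren't there at all, we would still see those blocks.

Could stray pollen have brought in the allele? Cucumber outcrosses readily, but the donor would have to carry a rare hairless allele and get past controlled greenhouse selfing. Nothing suggests such a donor. A recent outcross would also leave long tracts of alleles absent from both founders, which we would easily see. A new mutation is much likelier, and an allele hidden in a hairy, repeatedly selfed founder is also unlikely, since it should have surfaced earlier.

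Now, what could hide the signal? A recent mutation arises on a founder chromosome, and by this stage the surrounding region is probably already fixed for that haplotype. Both lines would then have the same flanking markers. Our hairy sibling may also be a carrier, with a two-thirds chance if its parent was heterozygous, so we should check its progeny. And if the lesion is a transposon insertion or another structural change, a SNP-only analysis could miss it.

So we expect nearly isogenic lines, roughly 95% or more matching, with scattered blocks of founder differences and a few new mutations. Around the gene, they will most likely be identical apart from the causal lesion, which will be homozygous in the hairless line and absent from both founders. We should locate it using the 9930 and Gy14 crosses, then search that interval for both small variants and structural changes.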